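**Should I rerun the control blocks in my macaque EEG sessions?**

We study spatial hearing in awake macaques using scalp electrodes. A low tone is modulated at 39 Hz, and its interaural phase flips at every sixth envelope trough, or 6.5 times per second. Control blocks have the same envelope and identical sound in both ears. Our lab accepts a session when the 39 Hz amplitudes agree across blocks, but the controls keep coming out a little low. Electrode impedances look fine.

**Best answer**

Keep them, because the flipping blocks may be reading high. The response to regular flips has harmonics, and 6 × 6.5 is exactly 39. A small harmonic of amplitude H shifts the measured peak by about H cos φ, where φ is its phase relative to the envelope response. You can therefore get an increase, even though a lone flip can briefly suppress that response.

Average complex spectra from epochs containing whole switching cycles, then inspect 32.5 and 45.5 Hz in both conditions. If flipping produces peaks about as large as your gap between conditions, overlap is plausible, though unproven. Don't subtract them, since phase matters. Take envelope amplitude from the controls, and accept sessions on nonharmonic noise and artifact rejection rates.

The best change for future sessions is to modulate at 78 Hz, where the harmonics should have mostly died away. Also interleave controls with equally large jumps shared by both ears. This advice rests on limited human evidence, so confirm that 71.5 and 84.5 Hz are quiet in your animals.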